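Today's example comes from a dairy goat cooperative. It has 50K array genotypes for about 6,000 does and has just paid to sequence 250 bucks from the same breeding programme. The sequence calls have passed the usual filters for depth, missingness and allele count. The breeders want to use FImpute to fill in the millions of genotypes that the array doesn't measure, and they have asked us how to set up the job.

Count before you build any input files. Cut each chromosome into non-overlapping 1-Mb windows, and tally sequence variants and array markers in each. Mark windows short of markers, above all those also crowded with variants. Nobody has a validated cutoff, so judge against the chromosome's median.

Why bother, when every variant passed quality control? Because those filters look at sites one by one. A crowded stretch may be duplicated, misassembled or extremely polymorphic, and a handful of markers cannot tell its haplotypes apart. A few such megabases can make FImpute abandon the whole chromosome. In sheep, the known culprit is chromosome 10 at 70–74 Mb on OAR 3.1, but goats need their own search.

Not every marked block causes a crash. If a chromosome does stop, remove its most extreme block from the reference, targets and map, renumber the markers, and rerun before blaming memory. Report that interval as untested.

Keep the other flags, because finished runs hide bad patches. Withhold a fifth of the bucks at a time, mask them to array density, impute them, and distrust windows where true and imputed genotypes correlate below about 0.7.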